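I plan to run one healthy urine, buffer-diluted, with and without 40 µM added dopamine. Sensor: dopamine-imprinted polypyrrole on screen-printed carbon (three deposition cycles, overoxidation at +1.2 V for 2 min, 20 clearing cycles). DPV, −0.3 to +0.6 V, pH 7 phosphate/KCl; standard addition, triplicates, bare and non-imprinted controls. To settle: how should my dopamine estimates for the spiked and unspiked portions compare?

The starting point is how much dopamine the urine already holds. Healthy urine contains roughly 1 to 3 µM free dopamine, so a tenfold dilution leaves a few tenths of a micromolar, probably below what this type of sensor can quantify. A 40 µM spike is much larger than that background, whether it is added before or after dilution.

The main concern is interference. Urate is present at millimolar levels and ascorbate often at tens to hundreds of micromolar, and both oxidize within the scan window. Standard addition corrects changes in sensitivity but would count an overlapping current as dopamine. However, both are anions at pH 7, whereas dopamine is a cation. Overoxidation removes the polymer's positive charge and introduces oxygen-containing groups, so the film favors dopamine and suppresses these anions, in addition to any selectivity from imprinting. Urate also usually peaks roughly 0.15 V more positive than dopamine. Some urate signal may remain, and a small shoulder could bias the unspiked estimate. Since both portions contain the same urine, though, that contribution largely cancels in their difference. Spoiling the comparison would require enough overlap to obscure the spike's peak, which is unlikely with this film.

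A second concern is that the spike plus the standard additions could exceed the linear range, inflating the extrapolated concentration. This is minor if the spike is diluted along with the urine and the additions stay within the calibrated linear region.

The spiked portion should therefore read about 40 µM above the unspiked one, with recovery near 100 percent, roughly within 10 to 15 percent. If the spike precedes dilution, that difference applies after multiplying by the dilution factor. The unspiked portion will probably show no quantifiable dopamine peak and should then be reported as below the quantification limit rather than as zero.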